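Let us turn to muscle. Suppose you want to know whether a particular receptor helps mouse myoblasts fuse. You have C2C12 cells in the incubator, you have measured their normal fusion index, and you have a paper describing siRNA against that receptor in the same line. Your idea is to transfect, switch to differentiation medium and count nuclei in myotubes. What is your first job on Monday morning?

Your first job is to find out whether these cells make the receptor. A paper cannot guarantee that. If the message is missing, your siRNA will probably do nothing, or alter fusion by hitting something else.

So download control samples from several C2C12 RNA-seq studies on other topics. Why other topics? Because nobody selected those data for a result about your receptor. In each sample, divide its value by the protein-coding total and multiply by a million. Do the same for Tbp, a modestly expressed housekeeping gene. If Tbp is barely detected, a zero for your receptor tells you little.

If Tbp is solid and the receptor keeps falling below roughly one part per million, believe that agreement over the single paper and look for another model. Remember, though, that a silent gene can be induced. You are studying fusion, so examine differentiating cultures too.

Your own cells have the last word. Check raw qPCR cycles and protein under your assay conditions, and order the siRNA only when expression is clear.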